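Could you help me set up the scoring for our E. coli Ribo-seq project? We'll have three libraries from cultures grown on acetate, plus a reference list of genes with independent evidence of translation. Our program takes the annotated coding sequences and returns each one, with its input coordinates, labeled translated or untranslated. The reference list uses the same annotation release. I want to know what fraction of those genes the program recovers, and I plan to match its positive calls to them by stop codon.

Calls like these arise when ribosome-protected fragments are sequenced and mapped, and a program judges whether the reads over a candidate ORF indicate translation. Some programs choose the ORF boundaries themselves, while others judge a fixed list.

Stop matching can mislead with the first kind. On E. coli data, for example, default Ribo-TISH reduced to the best call per start often reports short pieces of genes. An in-frame piece has the same stop as the whole gene, so claiming recovery there takes substantial overlap in both directions, conventionally 70%.

Your program hands back the annotated coordinates, and your reference comes from the same annotation. A positive call is therefore already a full-length gene, and a shared stop is enough. Here is the plan.

1. Fix the reference list and the program's decision cutoff before looking at the results, so that neither gets adjusted to flatter the score.

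2. For each library, keep the rows labeled translated.

3. Give every positive call and every reference gene a key made of its sequence name, strand and stop position. In a BED file, the stop is at the end coordinate for plus-strand genes and at the start coordinate for minus-strand genes. Use the same coordinate convention in both tables.

4. Join the tables on that key, counting each reference gene once.

5. Calculate sensitivity as the number of matched reference genes divided by the total number of reference genes.

6. Give the value for each of the three libraries, along with its total number of positive calls, so that readers can see how consistent and how selective the program is.

Comparing overlap thresholds would add nothing here, because each call coincides exactly with its annotated gene. Say in your methods that the program classifies annotated ORFs, and go ahead with stop codon matching.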